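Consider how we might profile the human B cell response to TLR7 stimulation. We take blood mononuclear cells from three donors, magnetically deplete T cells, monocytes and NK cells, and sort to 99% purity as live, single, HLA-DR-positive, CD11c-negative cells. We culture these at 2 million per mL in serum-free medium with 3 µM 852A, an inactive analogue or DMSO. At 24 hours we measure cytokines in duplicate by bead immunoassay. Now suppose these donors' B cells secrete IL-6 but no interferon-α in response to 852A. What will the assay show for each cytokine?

I'll start with what each step leaves in the tube. The magnetic depletion removes T cells, monocytes and NK cells, but with the usual markers, such as CD3, CD14 and CD56, it also enriches plasmacytoid dendritic cells. The CD11c gate removes conventional dendritic cells. Plasmacytoid cells, however, are HLA-DR-positive and CD11c-negative, just like most B cells, so the sorter deliberately collects them. The 99% purity describes the gate and does not establish B cell identity.

Would there be enough to matter? They make up roughly 0.2 to 0.5% of blood mononuclear cells, against 5 to 10% for B cells, so I expect a few per cent of the sorted population. That means tens of thousands per mL. They express TLR7, and 3 µM 852A should activate them. Even a rough yield of 0.01 to 0.1 pg per cell gives hundreds to thousands of pg/mL of interferon-α, far above a bead assay's detection limit.

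I also wonder whether the handling could create or suppress a response. Sorting stress and serum-free medium may reduce survival, but much of the interferon is released within the first several hours. The HLA-DR antibody, residual beads, plastic and dilute DMSO are shared with the controls and should not abolish TLR7 signalling. The inactive analogue cannot expose the contaminating cells, because their response is also specific to the agonist.

So I expect both IL-6 and interferon-α to rise with 852A, with both controls near baseline, even though the B cells make no interferon-α. The IL-6 will be largely from B cells, but may be supplemented by the dendritic cells and amplified by their interferon. I would sort CD19-positive or CD20-positive cells while excluding CD123-high, CD303-positive cells. The interferon-α should then disappear while IL-6 persists, probably at a lower level.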